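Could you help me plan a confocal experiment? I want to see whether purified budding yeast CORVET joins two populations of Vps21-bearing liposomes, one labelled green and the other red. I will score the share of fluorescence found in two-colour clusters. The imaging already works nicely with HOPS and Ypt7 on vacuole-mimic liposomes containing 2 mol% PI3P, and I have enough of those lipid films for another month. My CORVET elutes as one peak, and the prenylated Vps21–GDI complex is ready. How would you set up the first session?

Make new lipid films before you book the microscope. Yeast CORVET needs about 10 mol% PI3P to tether efficiently, five times what yours contain. With the existing films, you could see mostly separate red and green particles even though the protein is active. HOPS tolerates varied lipids, so its success vouches only for your handling and imaging.

1. For each colour, mix 37.6 mol% dilinoleoyl PC, 18% dilinoleoyl PE, 18% soy PI, 10% long-chain PI3P, 4.4% dilinoleoyl PS, 2% dilinoleoyl PA, 8% ergosterol, 1% diacylglycerol and 1% fluorescent PE. The added PI3P replaces only PC. Keep everything else, because high PI3P will not rescue plain dilinoleoyl PC/PE or a palmitoyl-oleoyl version.
2. Hydrate the films and extrude each population to 100 nm.
3. Add Vps21–GDI at one Rab per 1,000 lipids, with 1 mM GTP and 20 mM EDTA. After 30 minutes at 30 °C, add 25 mM magnesium chloride.
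4. Combine the colours equally at 0.17 mM total lipid, add 100 nM CORVET and leave for 10 minutes at 27 °C.
5. Image alongside buffer-only and Rab-free samples, and score two-colour clusters with identical settings.
6. Cross-check a parallel tube by spinning it at 2,500 × g for 5 minutes. The tethered fraction is 1 − (supernatant fluorescence after the spin / fluorescence before).

If clusters are scarce, verify the PI3P content and the other lipids before purifying more protein. The evidence for 10 mol% is limited, and it is a working level that could move with vesicle size, Rab density or CORVET concentration. You can check it on your microscope with a series reaching at least 10 mol%, setting PC to 47.6 minus the PI3P percentage. If the budget covers just one composition, buy the lipids for step 1.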